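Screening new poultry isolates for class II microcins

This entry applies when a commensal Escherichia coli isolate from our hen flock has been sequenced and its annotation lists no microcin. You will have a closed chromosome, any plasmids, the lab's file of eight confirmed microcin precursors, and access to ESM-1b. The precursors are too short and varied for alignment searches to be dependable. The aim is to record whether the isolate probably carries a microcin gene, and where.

1. Collect all six-frame open reading frames (ORFs) of 30–150 residues, since gene callers overlook some microcins.
2. Embed ORFs and full-length precursors, averaging over residues. Do not normalize, because Euclidean distance between unit vectors reproduces the cosine ranking.
3. **Rank each ORF x against each query q by ascending Manhattan distance, Σ|qᵢ − xᵢ|.** Euclidean distance is also acceptable. This choice matters most, because among tens of thousands of ORFs, cosine can miss a real microcin with every query. Repeat any empty cosine search this way.
4. Confirm that known microcins retrieve each other within the top five, excluding self-matches. Use an entire genome as background, since a few hundred ORFs can conceal failure. Evidence is limited and varies between labs, so always run this control.
5. Plot each query's 50 lowest distances. Favor ORFs that repeatedly place first or second, with a gap behind them.
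6. Look for a 15–18-residue double-glycine-type leader and a neighboring peptidase-containing ABC exporter, because false positives are common.
7. Enter "not detected" only if step 4 passed. Search for the exporter separately, as it can betray an overlooked gene.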